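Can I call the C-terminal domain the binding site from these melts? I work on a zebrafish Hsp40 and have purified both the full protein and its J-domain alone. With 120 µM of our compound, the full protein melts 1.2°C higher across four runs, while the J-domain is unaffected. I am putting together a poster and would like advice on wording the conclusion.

Best answer: Run 120 µM CHAPS beside your compound on both constructs, measuring each shift against solvent-matched vehicle. Detergent can cling to a hydrophobic domain and give a degree or two that disappears with that domain. If it copies your compound, these melts cannot identify a site. Labs see differing effects, including drops in melting temperature, so check how far and which way your protein moves. Before claiming a site, also show saturation with sensible stoichiometry by surface plasmon resonance or calorimetry. Until then, write "domain-dependent stabilization" on the poster.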